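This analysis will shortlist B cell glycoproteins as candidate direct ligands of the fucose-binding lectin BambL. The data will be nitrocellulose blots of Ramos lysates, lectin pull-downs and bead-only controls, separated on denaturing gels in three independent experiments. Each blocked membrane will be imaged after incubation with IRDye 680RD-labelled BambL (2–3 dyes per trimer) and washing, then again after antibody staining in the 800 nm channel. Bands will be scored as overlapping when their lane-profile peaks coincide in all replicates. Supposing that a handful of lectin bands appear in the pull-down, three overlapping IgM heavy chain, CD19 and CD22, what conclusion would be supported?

Let's start with what each step tells us. The pull-down collects proteins that bind BambL, along with their partners. The denaturing gel separates those partners while leaving glycans attached, so a lectin band means that something at that position binds BambL without needing its native complex.

Could the labelled lectin simply be sticking to protein? With only two or three hydrophilic dyes per trimer, on a blocked and washed membrane, we'd expect little of that. To explain our result, stickiness would have to favour three heavily glycosylated receptors that were also recovered in the pull-down, whereas general adsorption should mostly track protein abundance, which we can inspect in the lysate lane. Fucose recognition is much likelier. A duplicate blot with excess L-fucose would confirm sugar dependence, but we don't need it to draw up a shortlist.

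Could another glycoprotein be running at the same position? That is possible for any one band, and replicates would reproduce the coincidence. However, we have only a handful of bands in an enriched sample, and the matches fall at distinct sizes, roughly 75, 95 and 140 kDa. Three accidental matches are unlikely. Imaging the lectin first also prevents the staining antibodies' own glycans from creating those bands.

Provided the bead-only lanes lack these bands, we can shortlist IgM, CD19 and CD22 as candidate direct BambL ligands, probably bound through fucosylated glycans. We'd say that they are recovered by BambL and co-migrate with lectin-binding bands, leaving binding on intact cells and any signalling role for follow-up.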